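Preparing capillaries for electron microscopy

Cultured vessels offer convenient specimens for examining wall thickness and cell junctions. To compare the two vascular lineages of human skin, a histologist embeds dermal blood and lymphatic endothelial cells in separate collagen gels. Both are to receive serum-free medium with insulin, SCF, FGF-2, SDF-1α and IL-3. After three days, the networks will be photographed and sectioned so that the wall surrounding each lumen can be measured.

Although this medium supports blood endothelial tubes, the lymphatic specimens would consist chiefly of cords, apparently in the process of breaking down. To obtain hollow branches, supplement the initial feed with forskolin, tubacin and SB239063, each at 10 µM, and IBMX at 100 µM. Treat both lineages alike, and repeat the full feed at 48 hours. Lumens should open by 48–72 hours, with VEGF-C and phorbol ester both unnecessary. Since this guidance derives mostly from one group's imaging, inspect supplemented and unsupplemented gels in confocal cross-section before embedding specimens in resin.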